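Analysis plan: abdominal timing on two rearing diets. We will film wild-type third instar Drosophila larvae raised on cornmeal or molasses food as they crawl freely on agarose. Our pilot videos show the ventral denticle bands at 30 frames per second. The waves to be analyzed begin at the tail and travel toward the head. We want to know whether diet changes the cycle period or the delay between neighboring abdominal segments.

Getting enough consecutive cycles is a problem when the target is backward crawling, which larvae seldom sustain unaided. That case calls for a single dental floss filament, tied around the thorax and left on, to induce runs of 3–10 backward waves. Our waves travel from tail to head, so they are forward crawling, which larvae sustain readily. We will therefore film untied animals as usual, select straight runs, and calculate period and intersegmental delay from segment lengths. Diets will be compared with each larva counted as one replicate.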